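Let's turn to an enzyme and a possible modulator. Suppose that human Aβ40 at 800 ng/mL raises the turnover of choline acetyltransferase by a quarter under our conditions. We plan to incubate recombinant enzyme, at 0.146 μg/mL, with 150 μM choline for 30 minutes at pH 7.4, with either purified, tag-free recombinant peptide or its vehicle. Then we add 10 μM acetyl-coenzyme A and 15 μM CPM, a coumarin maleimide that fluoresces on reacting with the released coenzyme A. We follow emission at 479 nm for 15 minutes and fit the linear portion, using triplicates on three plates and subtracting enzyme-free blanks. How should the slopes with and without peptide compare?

CPM is only weakly fluorescent until a thiol adds to its maleimide group. The enzyme releases one coenzyme A thiol for each acetylcholine it makes, so with dye in excess, the early rise in fluorescence tracks turnover. Subtracting the enzyme-free blank removes the contribution from spontaneous hydrolysis of acetyl-coenzyme A and from the dye itself.

We might ask whether the peptide could add a signal of its own and so imitate activation. To change a slope, it would have to keep generating fluorescence during the read. Human Aβ40 contains no cysteine, and our purified material has no tag that could supply one. Its amino groups react only sluggishly with maleimides or thioesters at pH 7.4, and its single tyrosine emits in the ultraviolet, far from 479 nm. There is also very little of it, since 800 ng/mL is about 0.18 μM, against 10 μM substrate and 15 μM dye. Any small fluorescence from dye binding to the peptide during mixing would shift the starting level and leave the slope essentially alone.

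We therefore expect the blank-subtracted slope with Aβ40 to be about 1.25 times the vehicle slope. If vehicle wells gain 200 fluorescence units per minute, peptide wells should gain about 250. Absolute readings may vary among the three plates, but each should show the same increase of about 25%, reflecting the faster turnover of the enzyme.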